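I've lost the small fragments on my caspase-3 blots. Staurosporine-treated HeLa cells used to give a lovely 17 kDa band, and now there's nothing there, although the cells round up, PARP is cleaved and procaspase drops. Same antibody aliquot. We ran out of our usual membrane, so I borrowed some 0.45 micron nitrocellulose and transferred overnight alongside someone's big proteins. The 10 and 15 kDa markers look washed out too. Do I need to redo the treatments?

Probably not, provided you have lysate left. The 17 kDa fragment most likely passed through the membrane. Small proteins are poorly retained by 0.45 micron nitrocellulose during a long transfer, and your faded 10 and 15 kDa markers fit that. PARP cleavage and the drop in procaspase show that the treatment worked.

Rerun 20 to 40 µg of the same lysates on a 15% or 4 to 20% gel, stopping before the dye front runs off. Transfer to 0.2 micron PVDF, wetted in methanol first, or 0.2 micron nitrocellulose. Use cold Tris-glycine buffer with 20% methanol and no SDS, at 100 V for 45 to 60 minutes in a wet tank, or about 15 V for 20 to 30 minutes semi-dry. Make your own buffer, since recipes for big proteins often have added SDS and less methanol, both of which reduce retention of small ones.

Put a second membrane behind the first and stain both with Ponceau before blocking. Small proteins or markers on the back sheet mean you should shorten the transfer further. Letting the membrane dry before blocking also helps retention, but remember to rewet PVDF in methanol.

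If you only have the borrowed membrane, try 30 minutes at 100 V and probe both sheets. Reprobing the old blot is unlikely to help.

Should the small markers come back without your band, run an old positive lysate alongside, using freshly diluted antibody. If that is blank too, suspect the antibody, whereas a band only in the old lysate points to the new samples. That, or running out of lysate, would be the reason to treat again, typically with 1 µM staurosporine for 3 to 6 hours. Collect the floating cells as well, because they hold much of the cleaved caspase.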